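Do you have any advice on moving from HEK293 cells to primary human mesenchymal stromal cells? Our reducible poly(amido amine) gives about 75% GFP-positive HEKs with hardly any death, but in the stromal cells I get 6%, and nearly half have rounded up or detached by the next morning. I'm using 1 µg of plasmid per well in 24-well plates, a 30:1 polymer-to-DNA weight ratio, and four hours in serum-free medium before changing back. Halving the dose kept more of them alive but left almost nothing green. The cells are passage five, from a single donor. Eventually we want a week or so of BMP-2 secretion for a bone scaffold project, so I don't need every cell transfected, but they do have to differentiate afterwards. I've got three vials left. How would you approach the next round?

I'd lower the polymer ratio first. At 30:1, free polymer is probably driving toxicity, made worse by serum starvation. Halving everything also cut the DNA, and MSCs are much harder to transfect than HEKs.

Thaw one vial, bank some at the first split, and transfect at 70 to 80% confluence without antibiotics. Try 5:1, 10:1 and 20:1 with 0.5 and 1 µg DNA, comparing two hours serum-free with four hours in 10% serum. Check on a gel that 5:1 still binds. Include untreated cells, a serum-free mock to reveal starvation damage, and a benchmark such as Lipofectamine 3000. Measure viability at 24 hours and GFP at 48.

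Move the best two conditions with roughly 80% viability straight to BMP-2, since 10 to 20% transfection may be enough. Collect medium every two days for ten days for ELISA. Check alkaline phosphatase at days 7 to 14 and Alizarin Red at day 21, against untransfected and control plasmid cells.

If secretion stays low, try nucleofection before seeding the scaffold. Modified mRNA is another good option because it needs no nuclear entry, though covering a week will probably take repeat dosing. Differentiation tends to decline with passage, so aim to finish by passage seven and order earlier cells now, ideally from two more donors.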